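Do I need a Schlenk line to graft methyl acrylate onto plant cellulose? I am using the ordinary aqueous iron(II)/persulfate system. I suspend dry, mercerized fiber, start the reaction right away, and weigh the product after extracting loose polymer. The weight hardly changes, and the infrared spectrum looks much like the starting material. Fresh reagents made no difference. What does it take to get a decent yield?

You probably just need to give the fiber a day in water. Mercerized cellulose can become nearly unreactive on drying, apparently because its pores close. Reswelling can turn negligible grafting into something like 80–90%, while nitrogen does nothing to open the fiber.

Slowly stir 0.5 g in 100 mL of water at room temperature for 24 hours. Without draining it, fit a condenser and warm to 40 °C in a fume hood. Give it 10–15 minutes with equimolar ferrous ammonium sulfate and potassium persulfate, trying a few millimolar first. Drip in distilled monomer to 0.24 mol/L and maintain 55–65 °C for two hours. After washing with water, Soxhlet-extract with acetone for 72 hours, dry, and check that another extraction removes nothing. Percent grafting is 100 times the dry mass gained divided by the original dry mass.

The exact conditions are only thinly supported, so compare replicate soaked and unsoaked samples and try longer soaks. Troubleshoot heat, persulfate and time next. Air is acceptable in this setup, but don't assume that for open beakers or other initiators.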